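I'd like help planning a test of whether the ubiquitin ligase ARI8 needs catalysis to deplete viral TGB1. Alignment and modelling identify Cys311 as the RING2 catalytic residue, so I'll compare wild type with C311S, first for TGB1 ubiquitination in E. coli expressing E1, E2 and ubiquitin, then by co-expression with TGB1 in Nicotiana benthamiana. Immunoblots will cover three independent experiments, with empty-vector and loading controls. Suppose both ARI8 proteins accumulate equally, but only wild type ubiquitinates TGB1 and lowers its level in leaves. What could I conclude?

Let's imagine we conclude that catalysis is required and turn out to be wrong, despite clean blots. What could the controls have missed? Equal accumulation shows that C311S is present, but not that it still binds TGB1. A mutant that had lost binding would fail in both bacteria and leaves, giving the same pattern.

How likely is that? We are replacing one sulfur with oxygen at the residue that carries ubiquitin in an RBR ligase. That catalytic cysteine is distinct from the zinc ligands holding RING2 together, and substrate recruitment generally depends on a much broader surface. To explain the entire loss of activity, this small change would have to weaken binding severely, even with both partners overexpressed. Accidentally choosing a zinc ligand could disrupt the fold, but alignment and modelling both point to the catalytic position. Meanwhile, losing the thioester intermediate directly predicts what we see. A co-immunoprecipitation would document retained binding, but lost binding is an unlikely explanation.

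We might also ask whether serine is completely inactive, since it can accept ubiquitin as a more stable oxyester. That intermediate usually transfers ubiquitin very poorly. Residual activity would matter if the mutant still depleted TGB1, because we might then wrongly call the effect independent of catalysis. Here it neither ubiquitinates nor depletes TGB1, so any remaining activity is too small to affect the interpretation.

We can reasonably conclude that ARI8 ubiquitinates TGB1 in a Cys311-dependent manner and needs its ligase activity to lower TGB1 levels in leaves. The bacterial reconstitution shows that no additional plant factor is needed beyond the supplied ubiquitination machinery, and equal accumulation excludes mutant instability. Ubiquitination of TGB1 followed by degradation is the likeliest mechanism, although identifying the proteasome or autophagy as the route would be a separate experiment.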